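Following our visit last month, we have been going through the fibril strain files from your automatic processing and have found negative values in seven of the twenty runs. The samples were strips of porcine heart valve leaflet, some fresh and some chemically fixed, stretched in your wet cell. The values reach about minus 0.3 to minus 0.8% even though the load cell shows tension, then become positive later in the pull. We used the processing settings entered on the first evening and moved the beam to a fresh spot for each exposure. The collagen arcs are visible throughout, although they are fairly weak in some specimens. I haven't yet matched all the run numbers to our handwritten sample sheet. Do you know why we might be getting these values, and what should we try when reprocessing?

My best bet is that the reference D-period entered on the first evening doesn't suit all your specimens. Your negative values amount to only 0.2 to 0.5 nm, and fixation or natural variation can shift the resting period that much. A specimen starting below the reference would appear compressed until it stretched past that value.

Plot the absolute period against load for all twenty runs, and finish matching the sample sheet to see whether the seven share a treatment or session. If they start low and then stay flat or rise, recalculate strain against each specimen's own baseline, ideally averaging several frames at a small, common preload. Do this for all twenty, since the positive runs could be offset too.

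Compare the fresh and fixed baselines before comparing their strains. Cross-linking can shorten the period, though your fixative may not have, and fibrils that start shorter show more strain on reaching the same period. If the shift is appreciable beside the extension during the pull, compare absolute periods at a consistently defined endpoint, with baselines and strains alongside.

If the period actually dips after loading starts, check the fits next. Weak arcs on a sloping background are easily misplaced, especially if the original integration sector misses them. Overlay the fits on a few affected frames, centre a sector of about 20 degrees on the arcs, and refit a clear order, usually the third or fifth, with a local background. A dip that changes with the fitting window is probably an artefact.

If the fits are good but the values jump around, suspect variation between spots, as leaflets are heterogeneous and their fibrils barely stretch while the crimp straightens. Use the scatter among low-load frames as your uncertainty, and average neighbouring points.

A smooth dip that survives these checks could be real, because fibrils lying across the pull can shorten as the strip narrows. Analyse sectors parallel and perpendicular to the load separately, and see whether the arcs rotate as the sign changes.

Keep any remaining negative values, since setting them to zero biases the averages. Where there is no reliable baseline, report the slope of period against tissue strain beyond the toe region, which needs no reference period.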